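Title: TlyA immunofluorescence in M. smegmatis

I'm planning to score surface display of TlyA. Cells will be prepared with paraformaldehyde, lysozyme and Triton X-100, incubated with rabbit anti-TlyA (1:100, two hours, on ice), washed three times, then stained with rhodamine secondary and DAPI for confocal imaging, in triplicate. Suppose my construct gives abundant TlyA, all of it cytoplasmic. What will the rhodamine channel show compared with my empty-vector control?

Lysozyme and Triton X-100 come before the antibody, and together they permeabilise the cells. Lysozyme opens the peptidoglycan and Triton disrupts the lipid layers, which is how antibodies are normally given access to bacterial cytoplasm. The mycobacterial envelope is tough, so entry may be uneven, but working on ice will not stop diffusion into fixed, opened cells, and washing will not remove specifically bound antibody.

Expect clearly brighter rhodamine staining than in the empty-vector control, even with no TlyA on the surface. The control should show only background and any signal from native TlyA. Because the cells are only about half a micrometre wide, confocal imaging will not reliably separate surface from interior, and all three replicates could look like surface display.

To score display, stain live, intact cells without lysozyme or Triton, then wash and fix. Run permeabilised cells alongside, and probe both preparations for a cytoplasmic protein such as RNA polymerase. Purely cytoplasmic TlyA should then rise above the control only in the permeabilised sample.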